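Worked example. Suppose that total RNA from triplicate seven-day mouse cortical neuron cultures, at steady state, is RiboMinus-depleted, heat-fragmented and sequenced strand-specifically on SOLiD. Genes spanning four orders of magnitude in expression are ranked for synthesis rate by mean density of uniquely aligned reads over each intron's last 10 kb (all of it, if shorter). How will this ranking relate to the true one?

At steady state, read density at an intronic position is proportional to the synthesis rate multiplied by how long that sequence survives. Its lifetime is the time the polymerase takes to reach the intron's end, plus the time needed for splicing and degradation. Ribosomal depletion retains these RNAs, and the stability of the mature mRNA doesn't enter the calculation. What matters is how much intron lifetime varies compared with synthesis.

A gene whose introns are processed three times more slowly could look up to three times more active. That will swap neighbours, but to scramble the ranking, lifetimes would have to vary about as widely as synthesis does. Processing typically takes minutes and varies severalfold, and averaging over a gene's introns reduces some of that scatter. Even allowing for mRNA stability explaining part of your 10,000-fold expression range, synthesis should vary far more.

Intron length adds a smaller bias. At roughly 3 to 4 kb per minute, sequence in a full 10 kb window waits about a minute and a half on average for the polymerase to finish the intron, compared with seconds in a short intron. Added to a few minutes of processing, this favours genes with long introns by roughly twofold at most. Using only the last 10 kb caps what would otherwise be a large effect in very long neuronal genes.

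Your ranking should therefore follow the true one closely at the broad scale, with a strong positive rank correlation. Genes differing tenfold or more should usually be ordered correctly, while those within roughly two- to threefold may trade places. Expect more scatter among the weakest genes, where reads are sparse, and occasional genes ranked too high because of retained or unusually stable introns.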